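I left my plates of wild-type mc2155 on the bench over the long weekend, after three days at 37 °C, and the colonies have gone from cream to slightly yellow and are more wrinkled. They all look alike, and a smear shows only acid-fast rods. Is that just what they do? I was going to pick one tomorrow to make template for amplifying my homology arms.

Yes, that is normal. Colonies of mc2155 become more wrinkled and often yellow as they age, particularly in the light, and uniform colonies with a clean acid-fast smear give you no reason to suspect contamination. Go ahead and pick one tomorrow.

- For template, suspend a little colony in 50 to 100 µl of water, heat at 95 °C for 10 minutes, spin, and use 1 to 2 µl of supernatant per 50 µl PCR. Too much biomass inhibits the reaction.
- Use a proofreading polymerase with GC buffer or 3 to 5% DMSO, since the genome is about 67% GC.
- If the arms amplify weakly, try a tenfold dilution of the lysate before making purified DNA.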